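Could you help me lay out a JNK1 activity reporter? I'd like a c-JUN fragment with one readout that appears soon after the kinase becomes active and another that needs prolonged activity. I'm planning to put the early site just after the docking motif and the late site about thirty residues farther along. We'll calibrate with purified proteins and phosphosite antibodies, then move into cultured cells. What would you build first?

I'd start with c-JUN's own S63/S73 segment as the early readout and its T91/T93 segment as the late one. Thirty extra residues may give you little delay, because in purified c-JUN local sequence outweighs distance from the docking motif. Keep both readouts after the motif, since sites before it are strongly suppressed.

Also build the reporter with those segments in each other's places. The balance between sequence and position comes out differently in different labs, so run JNK1 time courses on both layouts, with antibodies validated for each. Compare the times at which each readout reaches half its fully phosphorylated signal.

If sequence wins and you want custom sites, try identical flanks with serine early and threonine late. That design is unproven, and spacing might matter once the flanks match, so time every version. Repeat the calibration in cells too, where the behavior of rearranged constructs is unknown.

Let the two layouts settle your approach. Choose whole segments if each keeps its timing, set the delay by spacing if timing belongs to the slot, and adjust both if the answer is in between.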